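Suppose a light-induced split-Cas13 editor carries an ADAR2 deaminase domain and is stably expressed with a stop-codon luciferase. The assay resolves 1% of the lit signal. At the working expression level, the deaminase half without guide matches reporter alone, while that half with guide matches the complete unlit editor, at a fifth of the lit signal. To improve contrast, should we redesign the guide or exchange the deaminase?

An enzyme presumed idle can do considerable work, much as virally inhibited p53, a damage regulator, probably still drives its target genes under severe stress. In transiently overexpressed editors, hyperactive deaminase repairs the reporter unguided and causes most dark background. E488Q/T490A raises both leak and induced editing, so variants normally take priority over guides there.

That explanation requires the deaminase half to produce signal by itself. Here it matches having no editor at all, in an assay able to detect a twentieth of the background. The signal arrives with the guide, so redesign the guide. Keep the deaminase, tile spacer lengths and mismatch positions in light and darkness, and select the highest light-to-dark ratio that provides enough editing.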